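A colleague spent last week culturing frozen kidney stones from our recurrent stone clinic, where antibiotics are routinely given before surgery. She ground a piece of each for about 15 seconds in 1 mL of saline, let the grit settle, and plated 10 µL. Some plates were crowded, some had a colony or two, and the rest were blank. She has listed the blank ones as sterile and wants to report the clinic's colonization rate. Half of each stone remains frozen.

The rate is probably too low. Her plates with one or two colonies represent just 100–200 colony-forming units per mL, right at the detection limit. Similar stones could easily give nothing if their organisms stayed in the settled grit. The crowded plates offer no reassurance, because heavily colonized stones usually grow however they are crushed. Such brief grinding may overlook something like one positive stone in four.

She should divide the remaining halves into equal-weight portions and randomly assign them to grinding or bead beating, each in 1 mL of buffer. Beating needs a reinforced tube, metal beads and one 15-second run at about 8,000 rpm, which seems to free more cells than it kills. She should then plate both identically, identify all growth, and compare extra positives with processing blanks and urine cultures.

The gain is the number positive only by beating, minus the number positive only by grinding, divided by the stones tested. An exact McNemar test will assess it. This check matters because the expected gain rests on little evidence. Meanwhile, "sterile" should read "no growth detected."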